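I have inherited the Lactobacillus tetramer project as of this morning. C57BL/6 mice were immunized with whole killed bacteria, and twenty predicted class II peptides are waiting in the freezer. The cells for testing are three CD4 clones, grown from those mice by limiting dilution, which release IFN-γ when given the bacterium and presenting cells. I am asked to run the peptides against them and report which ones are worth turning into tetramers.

Could priming with whole bacteria hide a good peptide from me? It can when bulk CD4 cells come straight from the mouse, probably because each epitope claims only a sliver of the response. For that material, I would prime fresh mice with peptides and use killed bacteria for recall.

But I have clones. Every T cell in a well shares one specificity, so rarity is no obstacle, and their response to the bacterium already demonstrates processing. Straight peptide testing is right.

I will culture each clone with irradiated naive splenocytes and each peptide at 25 µg/mL, alongside no antigen, an irrelevant peptide, killed bacteria and ConA. After about two days, I will measure IFN-γ, subtract background and titrate any hits. A clone that answers only to bacteria and ConA probably recognizes something outside my twenty.

Hits without a strong competing register go forward. I still need to stain colonized and sham-treated mice with the finished tetramers, because injected animals cannot tell me what colonization primes.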